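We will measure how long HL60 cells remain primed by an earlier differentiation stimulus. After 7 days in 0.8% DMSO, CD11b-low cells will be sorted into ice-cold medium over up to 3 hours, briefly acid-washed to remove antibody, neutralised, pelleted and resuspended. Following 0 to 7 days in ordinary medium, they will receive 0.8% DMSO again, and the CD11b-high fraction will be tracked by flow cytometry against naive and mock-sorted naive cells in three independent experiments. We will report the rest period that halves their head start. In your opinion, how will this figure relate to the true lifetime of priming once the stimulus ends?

The halving time will track priming if the stimulus ends promptly, handling takes little of the interval, and the population is not replaced during the rest.

Retained DMSO could in principle prolong the stimulus. At 0.8% it is about 110 mM, but it is small, freely permeant and weakly bound, so it leaves a cell within seconds to minutes. Sorting, washing and resuspension should together dilute it by well over a thousandfold, leaving roughly 0.1 mM or less, whereas induction requires many tens of millimolar. Cold slows efflux, but nowhere near enough for an active reservoir to survive hours of handling.

Priming could also fade before the nominal start of the rest. However, three hours is only about 6% of an illustrative two-day half-life, and chilling slows RNA and protein turnover by roughly tenfold, reducing the effective delay to tens of minutes. A uniform initial loss would mainly lower the starting advantage, leaving its halving time little changed. Mock-sorted cells reveal any general effect of the cold and acid.

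The more substantial concern is overgrowth by unprimed cells. With illustrative doubling times of 24 hours for unprimed and 30 hours for primed cells, their ratio shifts twofold in five days. A population starting 80% primed would take roughly 13 days to fall to 40% by competition alone, shortening a true two-day half-life by only about a tenth. A large distortion would require near-arrest of primed cells or much longer memory. Near-arrest is less likely in the CD11b-low fraction, which excludes the most mature cells, and cell counts during the rest would help expose it.

The figure should therefore be a fair estimate of the functional half-life of priming after DMSO withdrawal, perhaps slightly short, and not inflated by retained inducer. It marks the halfway point of decay, so some priming will remain detectable beyond it.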